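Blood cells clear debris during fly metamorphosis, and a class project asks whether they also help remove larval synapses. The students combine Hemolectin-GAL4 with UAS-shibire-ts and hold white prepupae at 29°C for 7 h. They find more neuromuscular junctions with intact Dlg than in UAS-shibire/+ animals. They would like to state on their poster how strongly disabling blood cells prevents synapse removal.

**1. Which missing genotype could change the poster's conclusion?**

They need Hemolectin-GAL4/+. A driver stock can arrest dismantling with no shibire present, and UAS-only animals cannot expose this. The glial driver repo-GAL4 can stall upwards of half of junctions. Hemolectin-GAL4 may stall a sizeable minority, though the evidence is slight and needs checking in their stock.

**2. How do they get a defensible number?**

They cross the driver to the background strain alongside fresh experimental and UAS-only crosses. All three develop at 18°C and undergo the same shift. At muscle 4 of A3, they count junctions whose boutons have continuous Dlg and no filopodia. They then subtract whichever control fraction is larger from the experimental fraction, resampling animals to obtain a confidence interval.

**3. Would more dissections compensate for a high baseline?**

No. More animals improve precision but leave just as little room for an effect. They should backcross or try Collagen-GAL4 or Peroxidasin-GAL4, which can have baselines near zero. Each replacement needs its own driver-only cross in its first round.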